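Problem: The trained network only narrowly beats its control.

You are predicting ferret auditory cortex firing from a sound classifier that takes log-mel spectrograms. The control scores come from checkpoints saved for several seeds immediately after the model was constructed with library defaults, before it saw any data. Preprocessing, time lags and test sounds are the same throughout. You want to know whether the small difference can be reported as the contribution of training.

Yes, it can. This difference becomes misleading when the control is made by shuffling trained weights, which can destroy stimulus information and make learning look more valuable than it is. Your checkpoints were saved before training began, so they already are default-initialized networks. Such networks usually pass on most of what a spectrogram contains, with early layers predicting about as well as a regression on that input. A narrow margin is therefore expected. Subtract the mean checkpoint score from the trained score, and report it with the spread across seeds, beside your spectrogram baseline.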